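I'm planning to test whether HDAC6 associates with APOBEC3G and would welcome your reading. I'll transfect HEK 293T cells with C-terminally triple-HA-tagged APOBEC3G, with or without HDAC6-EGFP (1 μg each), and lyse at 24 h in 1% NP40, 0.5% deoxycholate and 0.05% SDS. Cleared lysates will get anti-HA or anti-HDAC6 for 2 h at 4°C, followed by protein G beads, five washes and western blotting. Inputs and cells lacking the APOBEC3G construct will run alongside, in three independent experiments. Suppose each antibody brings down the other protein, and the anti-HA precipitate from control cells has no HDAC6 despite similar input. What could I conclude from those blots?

The main alternative to a real association is that HDAC6 sticks to the beads or is recognized by the HA antibody. Your control addresses that directly: with similar HDAC6 input but no APOBEC3G-HA, the anti-HA precipitate contains none. Recovering APOBEC3G with anti-HDAC6 adds support from the other direction, using a different antibody. The association also survives a fairly stringent detergent mixture and five washes.

Since both constructs are tagged, it is natural to ask whether the tags could be doing the binding. That would require the HA repeats to grip HDAC6 or EGFP, or EGFP to grip APOBEC3G, tightly enough to survive those conditions. Triple HA is a short peptide of roughly 30 residues, with no particular reason to bind either, and in the anti-HA precipitation it is also the part the antibody occupies. EGFP can dimerize weakly, but only one partner carries it, so that cannot join the two. Nothing here makes a tag-created interaction likely, and it would not change my reading. Your samples without HDAC6-EGFP may also show endogenous HDAC6 coming down, about 27 kDa below the fusion, which would be welcome extra support, although its lower abundance could make it hard to detect.

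If the pattern holds across your three experiments, you can conclude that HDAC6 and APOBEC3G associate specifically when expressed in HEK 293T cells. As with any co-immunoprecipitation, this places them in a shared complex, without distinguishing direct contact from a link through another protein or RNA. I would write: “HA-tagged APOBEC3G and HDAC6 reciprocally co-immunoprecipitated from transfected HEK 293T cells, indicating that the two proteins associate.”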